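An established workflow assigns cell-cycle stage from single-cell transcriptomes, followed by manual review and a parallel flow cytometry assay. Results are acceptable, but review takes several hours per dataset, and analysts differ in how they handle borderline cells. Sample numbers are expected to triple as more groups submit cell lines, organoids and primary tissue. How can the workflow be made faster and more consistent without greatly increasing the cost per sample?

I would automate the clear calls, send only exceptions to an analyst, and run flow cytometry on a subset of samples. The savings in review and flow should absorb much of the extra volume.

Start with 15 to 20 past datasets that have matching flow results, covering each sample type. Build one versioned pipeline for quality filtering, doublet removal and phase scoring, tune it on some datasets and test it on the rest. Seurat or Scanpy scores are usually adequate, but they depend on the other cells in the sample, so use fixed references and thresholds for each sample type and chemistry. Parallel flow only validates proportions, so include sorted or FUCCI reference data to check individual calls. G1 only means neither score was positive, and the standard human markers can put most sorted S-phase mouse ES cells there. If a reference behaves that way, check the markers and scoring before blaming the sort.

Have the analysts agree once on a rule for borderline cells, and let the software label these as transitional or uncertain while retaining their continuous scores. For organoids and primary tissue, annotate cell types first and separate cycling from noncycling cells before assigning phase. Report G0 and G1 together unless you have independent evidence to split them.

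Then review by sample, using a one-page automated report. Reasonable starting triggers are more than 15% uncertain cells, disagreement with flow above 10 percentage points, low sequencing depth or an unfamiliar tissue or species. Log every override and audit a random tenth of the passing samples.

Keep flow for the first few submissions of each new sample type, for treatments that arrest the cycle, and for about 10% of routine work. Where material allows, store an ethanol-fixed aliquot at minus 20°C so that you can check a surprising result later.

If thresholds transfer poorly, try tricycle, which projects cells onto a fixed reference. A custom classifier is worthwhile only when you have independently labelled cells, since training on manual calls reproduces analyst bias. Run both workflows together for a month, and switch once agreement with flow is at least as good as before.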